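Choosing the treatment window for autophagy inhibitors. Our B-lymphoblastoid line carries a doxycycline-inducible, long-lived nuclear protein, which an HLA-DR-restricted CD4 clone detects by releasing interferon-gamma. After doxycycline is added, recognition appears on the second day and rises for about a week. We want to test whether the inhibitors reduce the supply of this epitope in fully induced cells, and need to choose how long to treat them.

Set the window from recovery after acid stripping. The induction curve includes days of protein accumulation and could suggest needlessly long, toxic treatments.

1. Wash fully induced cells in PBS and resuspend them in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, for **20 minutes on ice**. This can remove detectable class II epitopes, which brief washes generally leave behind.
2. Neutralise with excess complete medium, wash repeatedly and reculture with doxycycline, so that antigen remains abundant.
3. Sample stripped and unstripped cultures immediately, through the first day, and then daily.
4. Fix in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes and wash, because live targets recover during the assay.
5. Measure interferon-gamma after 18 hours with 100,000 targets and 2,000 T cells. Titrate peptide to exclude saturation.
6. Calculate (stripped − background)/(unstripped − background), using antigen-negative cells for background. Adjust the exposure unless this starts near zero.
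7. Check viability and presentation of added peptide, since few epitopes have been validated.

Apply inhibitors after stripping, over the shortest interval that gives clear recovery without them.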